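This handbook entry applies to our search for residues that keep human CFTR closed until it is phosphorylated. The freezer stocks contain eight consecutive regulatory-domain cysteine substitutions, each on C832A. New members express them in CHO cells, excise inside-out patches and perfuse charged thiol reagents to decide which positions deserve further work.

C832A responds to these reagents without any engineered cysteine. Expect MTSET to double or triple its current, before or after PKA, so a persistent rise of that size does not identify a hit.

1. Run the parent first, then every mutant identically. Experience elsewhere is mixed, so establish the background response here.
2. Keep MTSES out of the screen. Even 50 µM causes deep, irreversible inhibition, making normalization unreliable.
3. Record at least three minutes in 1 mM ATP, because the small baseline needs careful measurement.
4. Apply 50 µM MTSET to a plateau, then try more to check saturation.
5. Wash with ATP present to isolate the lasting effect.
6. Add 75 nM PKA to obtain an activated reference.
7. Subtract leak and report F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after PKA). The second ratio is less sensitive to general potentiation.
8. Accept a position only when F significantly exceeds the parent's, because only the excess implicates it. Responsive sites can reach roughly ten- to twentyfold.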